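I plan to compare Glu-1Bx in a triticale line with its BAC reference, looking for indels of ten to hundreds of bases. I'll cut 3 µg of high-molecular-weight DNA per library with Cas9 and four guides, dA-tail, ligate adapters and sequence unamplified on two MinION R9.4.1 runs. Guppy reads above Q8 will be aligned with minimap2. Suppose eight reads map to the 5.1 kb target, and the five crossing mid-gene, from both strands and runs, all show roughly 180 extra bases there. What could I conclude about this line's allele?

The first question is whether five noisy reads could invent the same insertion. R9.4.1 reads near Q8 may carry roughly 10 to 15% error, but mostly as substitutions and indels of a few bases, especially in homopolymers. An artefact would have to add about 180 bases in the same region of five separate molecules, on both strands and in both runs. Ordinary errors fall far short of that, and without amplification there is no PCR slippage product to be sampled repeatedly.

Alignment deserves a look because the middle of Glu-1Bx encodes a long repetitive domain. Minimap2 could shift or split an insertion among similar repeats. However, when a read is anchored in unique sequence on both sides, the extra distance between those anchors remains wherever the gap is placed. The repeats therefore blur the breakpoint much more than the length. Expansion and contraction of this domain are also a familiar source of glutenin allele differences.

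The reads could instead come from a related gene, such as Glu-1Ax, Glu-1By or a rye secalin, forced onto a lone Bx reference. That would require all five to be misassigned, with no true Bx read crossing the region. Kilobase-length reads should distinguish these genes through their nonrepetitive ends and flanks, so this is unlikely and can be checked in the existing alignments.

The reasonable conclusion is that this line carries a Glu-1Bx allele roughly 180 bp longer than the BAC reference in its central region, most likely through extra repeat units. That would add about 60 amino acids if the reading frame is preserved. These reads do not establish the exact length, breakpoint, frame or homozygosity. PCR across the region and Sanger sequencing would refine the description, but the insertion itself is well supported.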